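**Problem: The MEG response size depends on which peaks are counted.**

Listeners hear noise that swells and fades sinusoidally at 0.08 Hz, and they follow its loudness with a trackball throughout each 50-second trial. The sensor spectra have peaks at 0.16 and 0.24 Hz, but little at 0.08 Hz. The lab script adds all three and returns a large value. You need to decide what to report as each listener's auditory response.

The trackball moves in time with the sound, so activity from judging and moving repeats with every cycle. At such slow rates, continuous rating can add harmonic peaks while barely changing the fundamental. Your sum may mostly measure the task. **Score 0.08 Hz alone by default**, however clean the other peaks look.

1. Record the same sounds with and without rating. Keep any high-pass cutoff around 0.02 Hz or lower.
2. Inspect the waveforms for brief responses as loudness rises. Repeated deflections lasting 0.5 to 2 seconds can imitate an oscillation in the spectrum.
3. Remove these identically in both conditions. Smooth each trial, s0, with a 0.5-second moving mean to get s1. Pass s1 through a 2-second median filter and then a Gaussian filter (1-second full width at half maximum) to get s2. Keep s0 − s1 + s2. Any adjusted windows must stay well below one cycle.
4. Fourier transform each four-cycle trial and average log power across trials, giving L(f).
5. At predefined sensors, calculate L(0.08) − [L(0.06) + L(0.10)]/2. The neighbors lie one unpadded bin away.
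6. Calculate phase coherence, |mean(exp(iφ))|, from each sensor's trial phases at 0.08 Hz.
7. Confirm that scores exceed zero across listeners and that coherence exceeds a random-phase null. Slow sound may fail after cleaning. In that case, report no reliable response and do not substitute harmonics.
8. Compare conditions at each frequency. Include a harmonic only if it persists without rating, and estimate it from those runs.

If you cannot record the control, list harmonics separately as possibly task-related and call the fundamental provisional. The supporting evidence is limited and comes from EEG, so use step 8 to check whether rating also changes your fundamental.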